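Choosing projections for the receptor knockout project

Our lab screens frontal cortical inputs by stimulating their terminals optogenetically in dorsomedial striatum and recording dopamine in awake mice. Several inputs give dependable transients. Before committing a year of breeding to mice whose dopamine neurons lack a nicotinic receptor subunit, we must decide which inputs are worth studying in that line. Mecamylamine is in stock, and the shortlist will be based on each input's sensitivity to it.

A shortlist based on intraperitoneal injections could discard the very inputs we want. Even 10 mg/kg can leave terminal-evoked dopamine intact while blunting sensory responses.

1. Fit screening mice with optofluid cannulas, because the drug must be delivered where we stimulate and record.
2. Stimulate every 30 seconds for about 7.5 minutes to establish each animal's reference peak.
3. Deliver fresh, filtered mecamylamine (2 µg/µL in sterile saline) at 0.06 µL/min. Repeat the recording after 10 minutes, so that every test begins at 1.2 µg.
4. Schedule counterbalanced saline days in the same animals, since fluid and rundown can also lower peaks.
5. Score each input as 100 × post-infusion peak / baseline peak, using a two-second window and common scaling to keep recordings comparable.
6. Shortlist inputs that fall further with drug than with saline. Do not demand abolition, because a sensitive input may keep nearly half its response.
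7. Confirm that evoked acetylcholine persists before breeding begins. This lightly tested dose might also block NMDA receptors, an effect the knockout would not reproduce.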